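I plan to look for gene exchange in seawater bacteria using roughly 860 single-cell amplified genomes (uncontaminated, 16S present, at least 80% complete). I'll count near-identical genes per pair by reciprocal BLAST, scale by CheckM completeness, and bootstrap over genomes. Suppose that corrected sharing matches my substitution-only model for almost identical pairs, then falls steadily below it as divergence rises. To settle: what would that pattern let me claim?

A substitution-only model predicts how many genes remain above the identity cutoff as two genomes diverge. A shortfall means that additional genes are unrecovered, absent or more divergent than expected.

Uneven single-cell amplification is the first possible cause. CheckM estimates completeness from conserved markers, so it could overstate recovery elsewhere. However, amplification dropout is largely random between cells, and any consistent regional bias should also depress sharing in almost identical pairs. Those pairs match the model, which checks the correction where the answer is approximately known. To create the trend, the residual error would have to grow steadily with divergence. That is unlikely when all genomes are at least 80% complete and the same genomes contribute to both close and distant pairs.

Variation in substitution rate among genes also deserves consideration. If the model uses one rate, fast genes will cross the cutoff early and produce some shortfall. Slow genes, however, will remain above it longer, so this effect should fade and reverse as average divergence passes the cutoff. It could explain a local dip, but it poorly explains a deficit persisting beyond that point. Checking whether the missing matches have diverged orthologues or no counterpart would separate sequence change from gene content change.

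The pattern would therefore support the claim that these genomes diverge by more than point substitution, most plausibly through cumulative gene gain and loss, together with replacement by divergent copies. This is the expected signature of ongoing gene exchange, and the gap measures net turnover relative to sequence divergence. It is not itself a transfer rate, because deletion also reduces sharing. Assigning particular genes to transfer would require their phylogenies or their distribution across the genome tree.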